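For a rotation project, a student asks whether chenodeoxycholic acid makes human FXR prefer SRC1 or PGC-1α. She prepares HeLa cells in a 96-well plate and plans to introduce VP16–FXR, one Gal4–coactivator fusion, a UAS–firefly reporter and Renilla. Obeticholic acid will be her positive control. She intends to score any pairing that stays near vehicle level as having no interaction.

**Question 1. Why could her scoring mislead her?**

Her mix lacks added RXR, which FXR can need for recruitment even when Gal4 binds the DNA. In HeLa cells, this omission can conceal SRC1 recruitment by chenodeoxycholic acid. Potency is no safeguard, because PGC-1α can appear unresponsive even to obeticholic acid.

**Question 2. What should she change?**

She should test each coactivator with and without unfused RXRα plasmid, titrating around 5 ng per well and equalizing DNA with empty vector. She should apply vehicle or either agonist after 24 hours and read a day later. Dividing treated firefly/Renilla by the same mix's vehicle ratio gives fold change. After inspecting baselines, she should keep the lowest RXR dose that works reproducibly.

**Question 3. What would a restored response establish?**

Provided it vanishes with empty VP16 plus RXR, it shows FXR-dependent recruitment in the presence of RXR. It does not exclude contact between RXR and the coactivator. Evidence for the requirement is narrow, so another cell line or construct needs its own pilot.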